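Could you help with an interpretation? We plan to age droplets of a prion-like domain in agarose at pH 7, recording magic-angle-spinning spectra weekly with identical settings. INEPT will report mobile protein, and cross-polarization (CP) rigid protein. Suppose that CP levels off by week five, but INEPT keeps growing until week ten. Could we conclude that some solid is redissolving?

You would be reading an amount from a signal whose yield per molecule can change. Whichever sample is detected more efficiently then seems to contain more. In yeast run-on assays, which label growing RNA, short genes look more heavily transcribed than they are, possibly because polymerases move during labelling.

Your counterpart to gene length is molecular motion. Faster motion preserves more signal during INEPT transfer, so older droplets could appear to be melting while keeping all their solid.

So no, that conclusion wouldn't follow. Solid can form within hours, yet INEPT can rise and sharpen for weeks, beyond the CP plateau, probably because the remaining liquid protein tumbles faster. Not every laboratory finds this, so test it. Fit the two time courses separately and look for narrowing lines. Measure proton and carbon T2, then divide INEPT areas by exp(−tH/T2H − tC/T2C), using your total transfer delays for tH and tC. A gain due to motion should disappear. Also confirm that droplets persist, and run gels on supernatants from parallel samples, looking for fragments or a strengthening intact band.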